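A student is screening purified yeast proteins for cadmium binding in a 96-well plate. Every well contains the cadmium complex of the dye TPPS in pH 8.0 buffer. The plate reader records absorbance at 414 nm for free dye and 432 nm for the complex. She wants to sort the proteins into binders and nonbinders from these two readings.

Metal-free TPPS can stick to proteins, which moves its absorbance toward that of the cadmium complex.

**What does an unchanged well prove?** It settles nothing, since a protein could take the cadmium and then mask the liberated dye.

**What should she change?** She should include 0.1% SDS in every well, blanks included, to suppress the sticking, then look for gains at 414 nm with losses at 432 nm.

**How can she check this in plates?** With SDS present, cadmium-free TPPS should peak at 414 nm both with and without each protein.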